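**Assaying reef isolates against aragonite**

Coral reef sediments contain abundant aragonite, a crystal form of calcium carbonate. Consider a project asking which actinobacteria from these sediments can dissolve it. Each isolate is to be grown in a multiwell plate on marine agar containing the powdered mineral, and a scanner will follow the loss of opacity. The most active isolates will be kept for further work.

The carbon source deserves attention before any scanner setting. Glucose is a customary way to encourage acid formation, but in many cave Streptomyces it suppresses carbonate clearing on minimal agar, enough to hide most dissolvers. On dilute nutrient agar it instead promotes clearing by some. The preferred plate for those organisms is minimal agar with 2 g/l CaCO₃ and no added sugar, read after 4 weeks at 28°C.

Whether reef isolates on aragonite respond similarly has to be tested. Adapt that plate by supplying the salinity they require and using aragonite as the carbonate. Inoculate about twelve isolates in duplicate, with and without 5 g/l glucose, and reserve uninoculated wells of each medium. Protect the wells from drying during the four weeks. Assess growth separately from clearing, since biomass also affects the image. If both media stay opaque, examine growth and the nitrogen source before calling an isolate inactive.

Carry both media into the full survey if any isolate clears only with glucose. If sugar-free wells clear and glucose adds no new isolates, run the survey without sugar.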